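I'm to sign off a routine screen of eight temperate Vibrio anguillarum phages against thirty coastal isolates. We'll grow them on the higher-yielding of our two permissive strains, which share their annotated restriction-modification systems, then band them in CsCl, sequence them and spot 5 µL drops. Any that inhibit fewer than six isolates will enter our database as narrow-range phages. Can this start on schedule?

What makes me pause is that a permanent label will rest on one way of preparing the sample. Things of biological origin can remember their source, and if every sample has the same source, replicates will agree without revealing it. Someone who always collected rat visceral fat at lights-on would keep missing a response to angiotensin II that midday tissue shows under the same culture conditions.

Choosing our strain for its yield is like choosing the hour for convenience. It might happen to give narrow stocks, and then we'd understate what these phages can inhibit and file that as a fact about their genomes. Yield doesn't tell me which strain gives broader ones.

I'll ask for a revision first. Host range here belongs to the phage together with its last host, and a stock that marks a tenth of a panel can have a counterpart that marks over two thirds. Methylation may be why. Our sequencing, gradients and matching annotations can't exclude it. We'll grow each plaque-purified phage on both strains and run all sixteen stocks together, at equal titre and in triplicate. The database will get one entry per phage and host, with clear, turbid and absent zones recorded separately.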